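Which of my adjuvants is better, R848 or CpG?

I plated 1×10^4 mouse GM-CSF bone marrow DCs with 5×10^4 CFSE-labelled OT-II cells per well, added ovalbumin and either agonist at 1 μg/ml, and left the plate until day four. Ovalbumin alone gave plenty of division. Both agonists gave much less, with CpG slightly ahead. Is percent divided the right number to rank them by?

Your agonists stayed in with GM-CSF DCs, which respond by making nitric oxide and prostaglandin E2. Both arrest T cells, so inhibiting NO synthase alone barely helps.

Rerun with four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both. Normalise to ovalbumin alone within each arm. Report doubly inhibited proliferation alongside uninhibited proliferation, nitrite and PGE2.

Don't automatically pick the rescued winner. The less suppressive agonist, with lower mediator levels, may expand T cells better in vivo. Support for that is limited, so check immunised mice around day eleven.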